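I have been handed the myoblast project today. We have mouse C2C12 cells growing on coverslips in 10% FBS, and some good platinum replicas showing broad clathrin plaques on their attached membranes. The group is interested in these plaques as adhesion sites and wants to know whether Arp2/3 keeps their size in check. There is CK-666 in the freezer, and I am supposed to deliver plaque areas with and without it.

The natural first move is to spike the growth medium with drug. But branched networks survive CK-666 in abundance at 2–10% serum, so I would risk measuring plaques that still have their actin. Even dropping to 2% would not solve that.

I will therefore put attached cells in DMEM with 0.1% FBS for around 18 hours. Treatment will be 200 µM CK-666, or 4 µL of 100 mM stock in 2 mL, in L-15 with 0.1% FBS for 4 hours at 37°C outside the CO₂ incubator.

Low serum can enlarge plaques by itself, so my real baseline is a starved twin with 0.2% DMSO. A set left in 10% FBS will reveal the starvation effect. Serum withdrawal also nudges myoblasts toward differentiation, so I will keep them sparse.

I cannot afford a rinse in warm growth medium, which restores branches within 30 seconds. I will have 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin waiting on ice. Each coverslip goes in quickly, gets one second of sonication, and lands immediately in 2% glutaraldehyde.

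How will I know it worked? Support for the regimen is only qualitative, so my first measurement in each group must be the share of lattices touching branched actin. I need networks preserved in controls and absent from most treated lattices. Leftover unbranched filaments are fine, and altered cell outlines are not enough. If branches persist widely, unchanged plaques will be inconclusive.

After that I can count and outline flat, domed and spherical lattices, and cross-check any growth by fluorescence in whole cells. I will also return both drug and DMSO sets to warm L-15 with 10% FBS, unroofing every half minute to follow reversal.

I will watch for rods as a possible sign of stress. If cells peel away, my fallback is 100 µM for 4 hours in 0.1% FBS with no overnight starvation. If they need their serum, I will keep it and describe the inhibition as partial.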